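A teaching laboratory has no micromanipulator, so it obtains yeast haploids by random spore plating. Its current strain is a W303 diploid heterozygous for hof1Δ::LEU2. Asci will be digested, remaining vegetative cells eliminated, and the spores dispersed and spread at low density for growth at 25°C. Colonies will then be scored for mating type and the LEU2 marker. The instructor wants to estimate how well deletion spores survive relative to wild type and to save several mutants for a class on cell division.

Start with how a spore becomes a count. Meiosis supplies both alleles equally, so N plated spores contain about N/2 of each genotype. Let m and w be the probabilities that mutant and wild-type spores form visible colonies. The expected counts are M = Nm/2 and W = Nw/2, which gives

R = M/W = m/w.

Thus R estimates relative survival under the plating conditions, and those include the medium as well as the temperature. For W303 hof1Δ on YPD at 25°C, m is essentially zero. Spreading more spores on that standard medium only raises N. On synthetic glucose medium at 25°C, most mutant spores grow, so R should approach one. The choice of plate therefore matters most, and the procedure follows from it.

1. Prepare plates containing, per litre, 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including adenine, tryptophan, leucine, histidine and uracil. Omitting leucine would eliminate the wild-type denominator.
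2. Spread the spores directly, without an outgrowth in rich broth.
3. Incubate at 25°C or slightly below, initially for four to seven days. Mutants form smaller colonies, so counting early underestimates M.
4. Pick colonies regardless of size, and score them on synthetic media at the same temperature. Exclude nonmaters, since surviving parental diploids also carry LEU2.
5. Calculate R. If it is low, divide one spore preparation between rich and synthetic plates at 25°C and at a cooler temperature, and adopt the condition with the best ratio.
6. Grow several typical small mutants in synthetic medium and freeze them promptly. YPD harms established mutants too, and unusually vigorous isolates may carry suppressors.

The mechanism of this medium effect is unknown, and the evidence covers one gene in one background. For another strain, use the comparison in step 5 before changing media.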